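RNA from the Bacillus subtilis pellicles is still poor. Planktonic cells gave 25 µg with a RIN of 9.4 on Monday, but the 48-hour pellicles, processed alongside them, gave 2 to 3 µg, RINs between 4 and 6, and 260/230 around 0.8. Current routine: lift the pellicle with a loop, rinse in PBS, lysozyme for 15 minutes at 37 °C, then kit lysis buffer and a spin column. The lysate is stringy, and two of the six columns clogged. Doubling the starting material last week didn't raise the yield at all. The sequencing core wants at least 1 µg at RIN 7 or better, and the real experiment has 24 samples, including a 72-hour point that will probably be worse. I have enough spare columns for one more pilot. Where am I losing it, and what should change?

You are most likely losing yield to the matrix, which shields cells from lysozyme and clogs the silica. That fits the stringy lysate, low 260/230 and lack of gain from doubling the input. Integrity probably suffers during the rinse and warm incubation, when RNases are active.

Drop both steps and freeze pellicles immediately in liquid nitrogen. Put 20 to 30 mg into 1 ml TRIzol with 0.1 mm beads and beat for three 45-second bursts, icing between them, or grind under liquid nitrogen. Spin at 12,000 g for 10 minutes at 4 °C to clear debris, then extract the supernatant with 200 µl chloroform. Mix the aqueous phase with an equal volume of 70% ethanol and load the column, including DNase and an extra wash.

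For the pilot, use two pellicles each at 48 and 72 hours, plus a planktonic control. Split each aqueous phase between a column and precipitation with half a volume each of isopropanol and high-salt solution (0.8 M sodium citrate, 1.2 M NaCl). This leaves much of the polysaccharide dissolved and gives you a column-free fallback.

If only the 72-hour samples stay poor, check for spores by phase contrast, since old pellicles contain spores and dying cells with already degraded rRNA. In that case, show the core the traces, as rRNA-depleted libraries often work below RIN 7.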